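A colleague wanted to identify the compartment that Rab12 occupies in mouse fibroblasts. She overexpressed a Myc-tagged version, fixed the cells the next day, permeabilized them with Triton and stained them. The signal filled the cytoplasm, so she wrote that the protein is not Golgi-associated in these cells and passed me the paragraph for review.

Her conclusion is premature, because fixed cytosolic Rab12 can mask a Golgi population, whichever terminus carries Myc. Triton comes too late to remove it. She should treat unfixed cells with 40 µg/mL digitonin in cold acetate buffer for 5 minutes on ice, gently wash out the released protein, and only then fix. Internal membranes largely survive, allowing retained Rab12 to stand out. These are HeLa conditions with an inconsistent record elsewhere, so she should verify, beside an unextracted coverslip, that the haze clears while a Golgi marker stays intact.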